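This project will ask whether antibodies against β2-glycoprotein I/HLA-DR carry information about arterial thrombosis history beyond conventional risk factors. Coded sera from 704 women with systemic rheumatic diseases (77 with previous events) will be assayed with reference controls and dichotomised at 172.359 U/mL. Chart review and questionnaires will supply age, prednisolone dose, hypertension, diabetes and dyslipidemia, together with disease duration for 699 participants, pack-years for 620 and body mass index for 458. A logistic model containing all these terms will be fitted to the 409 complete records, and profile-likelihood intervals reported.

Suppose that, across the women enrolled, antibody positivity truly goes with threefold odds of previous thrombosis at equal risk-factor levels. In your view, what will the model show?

Logistic regression estimates the antibody odds ratio with the other terms held constant, using only women who have every value recorded. Its precision depends mainly on the number of events. If the 409 complete records have the same event rate as the whole cohort, they will contain about 45 of the 77 events.

Dropping 42% of the participants raises the question of whether the remainder will give a distorted answer. Odds ratios are quite tolerant of this kind of selection. If records are more complete in older or hypertensive women, the model already conditions on those factors. If they are more complete in women with thrombosis, that chiefly changes the intercept. Material bias would require completeness to depend jointly on thrombosis and antibody status, beyond the included covariates. The gaps here are mostly in body mass index and smoking history, while the antibody is measured separately on coded sera, so there is little reason to expect that pattern.

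The real cost is precision. About 45 events for nine predictors is thin and may push the estimate slightly away from one, but it should not overwhelm a threefold association. Profile-likelihood intervals are a good choice at this size. As a rough illustration, if 15% of women without events are positive, about 35% of those with events will be. That gives a standard error near 0.35–0.4 for the adjusted log odds ratio, or a 95% interval extending about twofold in each direction. Much rarer positivity would widen it.

The model should therefore show an adjusted odds ratio in the neighbourhood of 3, although sampling could readily make it 2 or 4.5. An estimate of 3 would carry an interval of roughly 1.4 to 6.5. The interval will probably exclude one, supporting an association with thrombosis history beyond the conventional risk factors.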